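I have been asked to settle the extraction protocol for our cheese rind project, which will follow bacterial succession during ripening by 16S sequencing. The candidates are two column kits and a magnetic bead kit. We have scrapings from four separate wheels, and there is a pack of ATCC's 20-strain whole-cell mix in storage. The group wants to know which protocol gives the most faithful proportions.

I should order a second whole-cell mock from another supplier, preferably with rind-like members, and put both through all three kits in duplicate. With ATCC alone, I could not separate a bad kit from an odd product. Its *Bacillus* can come out around five times nominal, squeezing every other share, even under otherwise sound extraction. That figure rests on little evidence, so qPCR and another lot would be useful checks.

My expected shares will be cell fraction times 16S copies, rescaled to sum to one. I will calculate genus-level observed-to-expected ratios and Bray-Curtis dissimilarities. A matching DNA standard will expose errors after extraction, although it cannot tell me whether the kit or the cells are responsible for the rest.

If all three kits badly skew one mock alike and recover the other within roughly threefold, I will report both but score only the recovered one. I must not adjust bead-beating to chase the label. Blanks and split scrapings go in too, because kit differences should be much smaller than differences between wheels.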